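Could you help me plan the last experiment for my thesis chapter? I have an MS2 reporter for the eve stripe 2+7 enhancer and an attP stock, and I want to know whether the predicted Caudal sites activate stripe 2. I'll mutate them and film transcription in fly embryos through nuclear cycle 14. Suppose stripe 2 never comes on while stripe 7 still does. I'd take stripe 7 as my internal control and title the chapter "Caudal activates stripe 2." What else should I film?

Film a version that also lacks the Hunchback sites. Stripe 7 shows that your reporter works, but it can't tell you why stripe 2 is off. In this enhancer, the sequences at the Caudal sites hold Hunchback repression in check, so mutating them lets Hunchback shut the stripe down.

1. Integrate the wild type, the Caudal-site mutant, the Hunchback-site mutant and the double mutant into the same attP site.
2. Measure stripe 2 at matching stages in all four.
3. Compare the double with the Caudal-site mutant. Expect the stripe to come back, reaching farther anteriorly than normal.
4. Compare the Hunchback-site mutant with the wild type. Expect a slight weakening. Don't skip this line, because an ordinary repressor's sites could also give rescue when removed.

Rescue in step 3 with no increase in step 4 is your evidence for counter-repression. It doesn't establish Caudal protein as the blocker, and endogenous stripe 2 persists in caudal mutants. With that result, title the chapter "Sequences at predicted Caudal sites block repression by Hunchback."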